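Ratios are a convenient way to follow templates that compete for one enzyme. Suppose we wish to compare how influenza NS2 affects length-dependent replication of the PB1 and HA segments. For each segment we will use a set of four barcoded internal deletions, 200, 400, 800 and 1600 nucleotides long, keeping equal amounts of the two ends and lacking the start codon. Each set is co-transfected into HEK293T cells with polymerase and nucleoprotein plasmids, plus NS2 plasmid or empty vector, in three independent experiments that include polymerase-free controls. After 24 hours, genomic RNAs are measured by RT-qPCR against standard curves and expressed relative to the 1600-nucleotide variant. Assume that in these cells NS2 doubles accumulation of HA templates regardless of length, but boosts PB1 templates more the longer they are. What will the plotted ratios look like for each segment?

I begin with the plasmids, which supply primary transcripts that polymerase and nucleoprotein then amplify. Unreplicated transcripts and leftover plasmid DNA could both reach the qPCR, adding a floor that compresses the NS2 effect, especially for a poorly replicating 1600-nucleotide reference. That floor would need to be a sizeable part of the signal. With active replication and DNase treatment it should be small, and my polymerase-free controls measure it for each variant.

Each length is also represented by a single junction, which might fold or replicate unusually. However, I compare the same construct with and without NS2, so its intrinsic quirks cancel. A junction would have to change the response to NS2 specifically, and several would have to line up to mimic a graded trend. That is unlikely with both ends retained, and the assumed effects already specify a smooth dependence on length.

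Extraction and reverse transcription may then recover short and long RNAs unequally. This could tilt both curves, but it should tilt them equally with and without NS2. The last step, division by the 1600-nucleotide variant, removes any gain shared by all four templates, so each ratio changes by that variant's fold boost divided by the reference's fold boost.

For HA, I therefore expect the NS2 and empty-vector curves to overlap, because the doubling cancels. Both will probably be highest for the shorter templates and will end at 1. For PB1, both curves also end at 1, but the NS2 curve will lie below the control at the other lengths, with the largest fold gap at 200 nucleotides and the smallest at 800. If, for illustration, NS2 boosts the shortest 1.5-fold and the longest 6-fold, that ratio falls to a quarter even though both RNAs increased. I would plot absolute copies alongside the ratios to show the HA doubling and the PB1 gains.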